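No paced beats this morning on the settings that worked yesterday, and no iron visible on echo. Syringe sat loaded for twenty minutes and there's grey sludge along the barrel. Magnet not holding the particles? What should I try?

The iron probably never left the syringe. It settles within minutes or less, and that grey sludge is likely most of your dose. With nothing on echo, there's no reason to blame the magnet yet, so keep yesterday's settings.

Make a fresh suspension and use a new syringe. Replace the needle and any tubing with sediment in it, rather than pushing a plug of clumped iron into the heart. Get the magnet positioned and running and the echo view ready first. Then vortex, draw up and inject within about ten to fifteen seconds, through the shortest line you can, and follow with a saline flush larger than the dead space. Check afterwards that the barrel and hub are nearly clean. Some of the first dose may have gone in, so in a live animal count it towards your limit and top up in portions.

Watch the ventricle as you inject, because that separates the possibilities:

- If no bright specks arrive, it's still delivery. Look for a blocked, leaking or displaced cannula. A small, brisk saline flush usually shows on echo if the line is good.
- If specks arrive and sweep straight through, it is the magnet or its position. Check for pulses with a Hall probe or a steel washer held near the tip, then check the amplifier, leads and tip distance. A couple of extra millimetres can cost much of the pull.
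- If iron collects and moves with each pulse but doesn't pace, shift the tip slightly along the ventricle and make sure your rate is above today's intrinsic rate. Electrical pacing will tell you whether the heart can follow.

If the powder settles too fast even with prompt injection, try a more viscous carrier that your protocol allows, or mix between two syringes on a three way tap until the last moment. For future runs, keep each dose in its own tube and load it only when everything else is ready.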